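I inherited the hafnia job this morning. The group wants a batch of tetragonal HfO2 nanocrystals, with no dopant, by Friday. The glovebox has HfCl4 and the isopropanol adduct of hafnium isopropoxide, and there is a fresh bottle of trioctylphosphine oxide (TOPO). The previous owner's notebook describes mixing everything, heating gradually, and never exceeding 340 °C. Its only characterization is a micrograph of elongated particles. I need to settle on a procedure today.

Those elongated particles bother me, because warming this mixture gradually makes monoclinic rods. The notebook guards the top temperature, but the trouble probably starts earlier, with nucleation between 200 and 340 °C. I could try a faster ramp, but no sufficient rate is established. I will keep the precursors out until the solvent is fully hot.

I will weigh 0.64 g of chloride and 0.95 g of adduct in the box, mix them, and seal them in a glass vessel that fits my 100 mL three-neck flask. Once 10 g of degassed TOPO is steady at 340 °C, the whole charge goes in against argon, with the stirrer fast, the shield up and the vent leading into the hood. If smaller dots are wanted, I can use 390 °C without losing the phase.

I will start with two hours, take aliquots, and wash with acetone at about 80 °C. Then I need diffraction and low-dose TEM of a few hundred particles. An aspect ratio around 1.3 would reassure me, while 2 or more would send me back to the addition temperature.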